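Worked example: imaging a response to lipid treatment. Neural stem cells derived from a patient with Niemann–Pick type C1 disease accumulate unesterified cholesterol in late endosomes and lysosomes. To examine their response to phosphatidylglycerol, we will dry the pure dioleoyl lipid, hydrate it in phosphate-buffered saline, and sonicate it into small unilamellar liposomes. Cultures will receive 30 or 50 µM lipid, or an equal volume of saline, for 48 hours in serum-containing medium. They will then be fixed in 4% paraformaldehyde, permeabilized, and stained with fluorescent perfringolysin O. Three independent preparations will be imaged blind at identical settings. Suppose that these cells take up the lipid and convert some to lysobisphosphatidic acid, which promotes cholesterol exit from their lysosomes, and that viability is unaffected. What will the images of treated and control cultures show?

I start with what the probe sees. Perfringolysin O binds membranes rich in accessible, unesterified cholesterol, so in fixed, permeabilized NPC1 cells it should light up the loaded late endosomes and lysosomes. If the added lipid becomes lysobisphosphatidic acid and promotes cholesterol exit, those compartments will offer fewer binding sites. The released cholesterol can be exported, dispersed among other membranes or esterified, and the probe does not detect esters.

Could any phospholipid liposome do the same by acting as a cholesterol sink? Cholesterol-free vesicles can accept sterol from the plasma membrane, and saline does not control for that. To dominate, though, this would have to drain a lysosomal pool whose route to the surface is precisely what NPC1 deficiency impairs. At 30 to 50 µM, the vesicles also sit among serum lipoproteins that already donate and accept cholesterol in both cultures. I would expect a minor contribution beside the stated conversion, and it would push the images in the same direction. Matched phosphatidylcholine liposomes would support a claim of headgroup specificity, but the prediction does not depend on them.

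I also wonder whether staining could change without cholesterol moving, since binding depends on the surrounding lipids and has a threshold. That means fluorescence will not be proportional to cholesterol mass. However, stored cholesterol would have to become considerably more accessible to offset its departure, and I see little reason to expect that over 48 hours of continuing clearance.

I therefore expect saline controls to show abundant bright puncta, often clustered around the nucleus, and treated cultures to show fewer, dimmer puncta with less stained area and lower integrated fluorescence per cell. Clearance will probably be partial and may be greater at 50 µM, although the two doses could look similar. With viability unchanged, the weaker staining indicates reduced endolysosomal cholesterol storage.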